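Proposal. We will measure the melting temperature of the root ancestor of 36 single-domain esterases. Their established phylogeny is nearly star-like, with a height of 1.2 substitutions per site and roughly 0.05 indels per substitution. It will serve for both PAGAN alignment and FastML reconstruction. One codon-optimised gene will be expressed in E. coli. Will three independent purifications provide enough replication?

Review. All three preparations inherit one computed sequence, so they cannot reveal its errors. That sequence also rests on assuming that a generally helpful input helps every part of a calculation, although overall improvement can conceal local damage.

PAGAN is such a case. In simulated families like yours, the correct guide tree benefits most nodes but, for unexplained reasons, substantially harms those near the root. You could obtain a precise melting temperature and credit evolution with a property caused by alignment errors.

Replicate the inference first. Take your main ancestor from MAFFT L-INS-i (`--localpair --maxiterate 1000`), which performs better at the root, and a second from PRANK, which does profit from your tree. If PAGAN stays, let it make its own guide. Reconstruct from untrimmed alignments on the established phylogeny, then budget for two genes with three purifications each, reporting any stability difference between them as reconstruction uncertainty.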